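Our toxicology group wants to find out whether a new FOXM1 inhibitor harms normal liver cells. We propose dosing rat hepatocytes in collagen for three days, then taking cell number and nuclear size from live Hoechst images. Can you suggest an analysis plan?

Begin by overlaying Hoechst with transmitted light and calcein, a live-cell fill, in final-day vehicle and highest-dose cultures. Another FOXM1 inhibitor, FDI-6, leaves around half of gel-grown 786-O renal cancer cells without Hoechst-visible nuclei after three days at 135 µM. That may not carry over to your system, but if it does, you'd overestimate cell loss.

Should treated bodies alone lack nuclei, try body counting, checked against blinded manual tallies, and accompany nuclear size with the undetectable and fragmented fractions. If nuclei stay visible and intact, use your standard analysis, allowing for normally binucleate hepatocytes.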